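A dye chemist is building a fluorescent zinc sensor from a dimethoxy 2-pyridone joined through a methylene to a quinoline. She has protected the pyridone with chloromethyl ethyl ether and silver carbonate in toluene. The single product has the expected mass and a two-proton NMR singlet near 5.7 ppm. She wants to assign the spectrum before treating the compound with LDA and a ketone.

Such data arise whether the ethoxymethyl group lands on oxygen or nitrogen. With this reagent, silver and non-polar solvents can favour nitrogen, reversing the usual rule. Measure the protecting group's methylene carbon: about 91 ppm means oxygen, while 71–78 ppm indicates nitrogen. The N-isomer can turn purple with LDA yet give no ketone adduct. If you have it, repeat the protection without silver, using diisopropylethylamine (2 equivalents) and the carcinogenic chloromethyl ether (3 equivalents) in dry DMF. Expect roughly 4:1 O to N, but check by crude NMR, since the evidence is narrow.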